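Sequencing RNA from spiders is meant to supply genes for building evolutionary trees. Specimens stored for years in 95% ethanol at room temperature look hopeless, yet can provide thousands. Water loss probably slows breakdown, and genes can be reconstructed from overlapping pieces.

Mass spectrometry of the thin sheets beneath tissues begins by dissolving them with collagenase. This ought to hide collagen IV, but it remains a leading signal, probably thanks to enzyme-resistant ends. Both methods probably succeed because a modest surviving portion carries enough information.

**Exercise**

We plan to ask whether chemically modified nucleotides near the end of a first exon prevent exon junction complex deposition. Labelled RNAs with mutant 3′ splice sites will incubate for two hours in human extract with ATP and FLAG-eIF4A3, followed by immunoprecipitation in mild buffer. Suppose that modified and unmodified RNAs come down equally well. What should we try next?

**Solution**

The procedure is kept gentle on the assumption that anything rougher would destroy the evidence. But a tightly built part often endures after the rest falls apart. Here that part is the deposited complex, comparable to collagen's resistant ends. Gentleness also has a cost, because eIF4A3 recovers stalled RNA without deposition, probably through spliceosomal proteins. Equal bands could therefore conceal a complete block.

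The analogies cannot choose a reagent, but this complex is known to withstand 1% Empigen BB without crosslinking. MAGOH–Y14 locks eIF4A3 around RNA, so even Y14 recovers it indirectly, whereas merely recruited eIF4A3 is released.

Repeat the experiment, adding parallel reactions with FLAG-Y14 present from the start. Give half of each reaction 1% Empigen during binding and all washes, subtract tag-only background, and normalise to input. If the modification blocks deposition, both baits should recover the unmodified RNA in Empigen and leave the modified RNA near background.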